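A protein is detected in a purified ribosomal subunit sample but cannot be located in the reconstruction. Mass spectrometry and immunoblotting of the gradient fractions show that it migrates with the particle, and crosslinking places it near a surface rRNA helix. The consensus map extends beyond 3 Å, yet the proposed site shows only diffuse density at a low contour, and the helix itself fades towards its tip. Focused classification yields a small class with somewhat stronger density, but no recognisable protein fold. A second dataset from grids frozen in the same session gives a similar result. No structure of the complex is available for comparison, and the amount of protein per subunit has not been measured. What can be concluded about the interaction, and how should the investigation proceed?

The protein probably associates with the subunit near that helix, but the diffuse density cannot be assigned to it. Flexibility is likeliest, given the fading helix, possibly combined with low occupancy, or with loss or surface damage during preparation and freezing. The second dataset shares the freezing conditions, so excludes none of these.

Measure stoichiometry first, by quantitative immunoblotting against purified standards or targeted mass spectrometry. If it is low, add a five- to tenfold excess of protein or purify through a tag on it. If it is near one, try local refinement and variability analysis, then fresh grids with and without mild crosslinking. If sucrose was removed, also try keeping about 12% during concentration and 1.2% on the grid. This can preserve peripheral rRNA in human 60S, though other subunits may differ. A stronger helix at matched particle numbers and filtering would suggest preparation damage.

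Compare with subunits lacking the protein to test the density's identity. Should no fold emerge, RNA footprinting and binding-site mutations can still define the interaction, since the protein may remain disordered when bound.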